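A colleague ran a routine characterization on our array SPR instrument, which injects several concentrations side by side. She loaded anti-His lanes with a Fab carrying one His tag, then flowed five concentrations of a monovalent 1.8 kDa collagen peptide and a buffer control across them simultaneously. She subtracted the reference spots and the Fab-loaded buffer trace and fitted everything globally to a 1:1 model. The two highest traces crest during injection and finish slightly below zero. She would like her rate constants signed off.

The negative tails appear only at high concentrations, which suggests that peptide binding is releasing Fab. Even a simultaneous blank misses this, because it contains no peptide. Losing 1% of a 50 kDa Fab erases over a quarter of this peptide's maximum signal, so a fit forced toward zero probably inflates kd, while the early crest distorts ka.

Before sign-off, she should exclude binding to the reference spots and then fit the phases separately:

1. Cut each association before its downturn and fit R = Req × (1 − exp(−kobs × t)).
2. Take ka from the slope of kobs against molar concentration.
3. Fit dissociation, timed from the end of injection, to R = A × exp(−kd × t) + offset, allowing negative offsets.
4. Calculate KD = kd/ka.

The mechanism is unproven and this correction is approximate. She should confirm that kobs is linear with an intercept near kd, that kd does not climb with concentration, and that estimates survive shifting the windows and dropping the top trace. Exclusions belong in her report, and unstable estimates call for repeating with biotin capture.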